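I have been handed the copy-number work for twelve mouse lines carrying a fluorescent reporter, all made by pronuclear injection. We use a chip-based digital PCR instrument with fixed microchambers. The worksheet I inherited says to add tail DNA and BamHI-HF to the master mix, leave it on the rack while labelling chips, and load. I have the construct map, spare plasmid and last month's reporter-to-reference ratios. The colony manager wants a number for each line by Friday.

Pronuclear injection usually gives head-to-tail arrays. A chamber will score an intact array once, just as a droplet would, so my numbers depend on what the enzyme achieves on that rack. Nothing in the old ratios shows that it cut.

I have reason to doubt it. In QX200 EvaGreen Supermix, BamHI-HF and HindIII-HF can do very little at room temperature and need 37 °C, while ScaI-HF manages without heat. That knowledge comes from a single lab and a different mix from mine. I can't assume either success or failure here, and I have no correction factor to apply. I need a gel using our own mix.

I'll start with the map, checking that BamHI cuts each repeat and misses the reporter and reference amplicons.

Then I'll set up 22 µL tubes with our mix at 1×, 5.5 U of enzyme and about 140 ng of DNA, making one set with tail DNA and one with plasmid. Each template gets 15 minutes on the rack and, in parallel, 15 minutes at 37 °C. Each also needs an uncut control and a digest in the enzyme's supplied buffer.

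On agarose, I want the tail DNA spread into a smear. The plasmid, if it has one site, should leave its quicker supercoiled position and run at full length. Whichever condition matches the buffer control goes on the worksheet, ahead of chip loading. If both fall short, I'll try another enzyme or dilute a separate digest into the mix.

Two checks remain after that. I'll compare warmed and unwarmed blanks, in case the incubation creates positives. I'll also measure one multicopy line alongside a predigested aliquot, since some repeats could stay joined within a convincing smear.

If the rack lane looks uncut, last month's ratios may be underestimates, and I'll repeat them before sending anything.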